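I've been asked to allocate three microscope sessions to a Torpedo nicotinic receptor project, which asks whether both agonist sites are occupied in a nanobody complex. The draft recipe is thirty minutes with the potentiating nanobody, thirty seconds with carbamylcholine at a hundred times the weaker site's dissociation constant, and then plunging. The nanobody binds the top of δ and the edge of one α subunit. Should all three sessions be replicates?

Too little agonist would be most people's concern, but a hundredfold margin is ample at equilibrium. What catches my eye is that an activating protein gets half an hour alone with empty sites that close upon activation. Stabilising the bound conformation ahead of time may bar the entrance, so a brief exposure to ligand never reaches equilibrium. Since subunits can move as a body, the push can come from far away.

Here each α subunit carries the loop C lid of one site, and the nanobody touches just one α. That site could come out vacant while the other fills. Three replicates would repeat the same bias, and I might confidently report that the complex holds only one agonist.

In a GABAA receptor, a remote potentiator added before agonist can apparently leave the contacted subunit's pocket shut and empty. Support for that is slender, and for Torpedo it is only a suspicion, so the sessions should test it. The first gets receptor preincubated with carbamylcholine before nanobody. The second gets the draft order, with the same batch and concentrations, and all times recorded. I'll refine both without symmetry, set each contour on the agonist at the uncontacted α, and examine the other site, confirming that its side chains are just as clear.

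A closed pocket that is vacant only with nanobody first would support blocked entry, and the third session would then replicate the agonist-first sample. If it is vacant in both, I'll hold that session while I look into competition, negative cooperativity and local resolution.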